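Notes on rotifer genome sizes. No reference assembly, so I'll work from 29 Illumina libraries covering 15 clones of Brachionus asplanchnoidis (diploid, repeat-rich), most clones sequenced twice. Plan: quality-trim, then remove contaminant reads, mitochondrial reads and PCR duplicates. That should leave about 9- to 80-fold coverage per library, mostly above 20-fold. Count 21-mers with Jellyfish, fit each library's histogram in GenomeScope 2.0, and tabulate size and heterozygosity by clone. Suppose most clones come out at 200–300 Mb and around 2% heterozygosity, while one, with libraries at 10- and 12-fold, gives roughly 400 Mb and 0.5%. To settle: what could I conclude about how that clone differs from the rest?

GenomeScope estimates genome size essentially by dividing the total number of non-error k-mers by the coverage of the homozygous peak, and heterozygosity from the weight of the peak at half that coverage. Both depend on assigning the peaks correctly.

At 10- to 12-fold read coverage, homozygous 21-mers should appear roughly 8 to 10 times and heterozygous ones 4 to 5 times. These distributions overlap heavily, and the lower one runs into the sequencing errors. At 2% heterozygosity, about 35% of 21-base windows span a variant, each yielding two distinct k-mers, so the heterozygous peak is substantial. If the model treats that peak as homozygous, the size doubles and most of the heterozygosity disappears. A merged peak can produce a lesser distortion of the same kind. An ordinary clone of about 200 Mb and 2% could therefore return 400 Mb and 0.5%. Agreement between the two libraries offers little reassurance, since both are shallow enough to fail in the same way.

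A real difference remains possible, because genome size does vary considerably within this species, and inbreeding can lower heterozygosity. However, extra repeats alone would not readily explain a fourfold fall in heterozygosity, whereas one fitting error explains both changes and their appearance at low depth.

No biological difference can yet be concluded, and the likeliest reading is a misfitted model. The clone should be tabulated as unresolved. Its libraries should be pooled to about 22-fold and refitted, with the peak assignments inspected and different starting coverages tried. Downsampling a deep library from a typical clone to 10- to 12-fold would show whether depth alone reproduces the anomaly. A claim of a larger, less heterozygous genome would need deeper sequencing, to roughly 40-fold or more, ideally with flow cytometry to confirm the size.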